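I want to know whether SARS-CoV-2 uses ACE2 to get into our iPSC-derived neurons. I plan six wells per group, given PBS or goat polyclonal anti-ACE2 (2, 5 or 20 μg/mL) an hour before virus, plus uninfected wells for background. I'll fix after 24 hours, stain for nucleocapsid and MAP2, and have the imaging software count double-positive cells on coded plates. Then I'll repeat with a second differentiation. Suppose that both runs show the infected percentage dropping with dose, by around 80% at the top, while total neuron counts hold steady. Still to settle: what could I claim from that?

Let's start with what else could lower the double-positive count. If the antibody killed neurons or reduced MAP2, we could lose infected cells from the tally. But we are measuring a percentage and total neuron counts hold steady, so that is a poor explanation for an 80% drop.

Next, PBS doesn't control for adding goat immunoglobulin or whatever is in its buffer, and a nonspecific effect could also rise with dose. How big would it need to be? It would have to prevent four in five infections at only 20 μg/mL without costing us neurons. Ordinary goat IgG is very unlikely to do that, whereas an antibody covering a known spike receptor readily could. Matched goat IgG at the top dose would be a useful addition to the repeat, and we should check that the stock is azide-free, but we would expect that control to resemble PBS.

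Finally, nucleocapsid at 24 hours reflects both entry and replication, perhaps with some spread. The antibody acts at the cell surface and is there before the virus, so blocked entry is the natural reading, although we shouldn't treat 80% as an exact share of entry events.

So we can claim that anti-ACE2 inhibits infection dose-dependently in two differentiations, supporting the conclusion that SARS-CoV-2 uses ACE2 for most infection of these neurons under these conditions. The remaining 20% doesn't establish a second receptor, since blockade may be incomplete, and the result doesn't tell us what happens in an intact brain.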